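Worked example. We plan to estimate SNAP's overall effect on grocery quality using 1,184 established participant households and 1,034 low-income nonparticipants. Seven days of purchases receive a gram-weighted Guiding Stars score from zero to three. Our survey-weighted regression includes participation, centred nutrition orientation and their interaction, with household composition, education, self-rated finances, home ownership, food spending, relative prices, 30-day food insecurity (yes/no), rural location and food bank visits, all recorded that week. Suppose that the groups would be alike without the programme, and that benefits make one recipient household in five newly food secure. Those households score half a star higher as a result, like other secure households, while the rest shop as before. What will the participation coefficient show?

First we work out the true effect. One recipient household in five gains half a star and the rest gain nothing, so SNAP raises the average score by 0.2 × 0.5 = 0.1 star.

Now consider what the regression compares. Food insecurity is recorded after these households have been receiving benefits, and here it is the only route by which SNAP improves purchases. Holding it fixed compares newly secure participants with secure nonparticipants, who score the same. Participants whose status did not change also match their nonparticipant counterparts. The whole gain is therefore credited to the food insecurity term. Centring nutrition orientation only makes the participation coefficient refer to a household of average orientation, and survey weights do not restore the lost pathway.

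To estimate the overall effect, we should drop food insecurity, along with other covariates that benefits can change, such as food spending, self-rated finances and food bank visits. As specified, the participation coefficient will be about zero, even though SNAP's true effect is 0.1 star.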